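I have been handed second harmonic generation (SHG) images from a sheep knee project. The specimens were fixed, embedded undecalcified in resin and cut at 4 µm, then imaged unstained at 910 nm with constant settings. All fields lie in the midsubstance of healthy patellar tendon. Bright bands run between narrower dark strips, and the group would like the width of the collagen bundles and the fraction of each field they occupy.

Can I take the bright bands as collagen bundles? I would hesitate at a forming surface of lamellar bone. In thin undecalcified sections, deep osteoid can outshine the mature bone beside it despite having far fewer fibrils, possibly because mineral weakens the bone's signal. There I would need a mineral map of the same section to tell which tissue was which.

These fields, though, are healthy tendon midsubstance. They contain neither osteoid nor mineralized matrix, so a mineral map would have nothing to separate. Ordinary segmentation will do.

I will subtract the background measured in empty resin, exclude folds and tears, and choose one thresholding rule for the whole set. I will inspect the outlines on several images, since bundles tilted out of the section or away from the laser polarization can look dim. Then I will measure widths perpendicular to the bundle axis and divide bundle area by total tissue area. Fields get averaged within each sheep before I summarize the group.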